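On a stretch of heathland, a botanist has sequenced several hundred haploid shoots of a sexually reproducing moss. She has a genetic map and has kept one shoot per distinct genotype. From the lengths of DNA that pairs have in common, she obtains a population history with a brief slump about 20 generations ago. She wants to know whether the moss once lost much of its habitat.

Very young shared segments can distort much older parts of an IBDNe curve, because all generations are fitted together.

An ancestor g generations back connects two shoots through 2g meioses, giving segments averaging 100/(2g) cM. Generation 20 thus suggests faulty 2.5 cM calls. Yet correct segments younger than 1.5 generations can cause part of the slump. These typically span tens of cM, so raising the usual 2 cM minimum preserves them while sacrificing information about older times.

It follows that she should filter by age. She can simulate a smooth history matching her sample size, markers and recombination, then fit true and called segments before and after deleting those young segments and same-pair calls overlapping them. Expect much of the slump to fill in, although labs report mixed outcomes and moss needs this check.

Real ages are unavailable, so she can only prune shoots by shared length divided by map length, trying thresholds spanning 0.25 to 0.5. This unvalidated shortcut needs simulated calibration, since overpruning inflates recent size. Claiming habitat loss requires independent records.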